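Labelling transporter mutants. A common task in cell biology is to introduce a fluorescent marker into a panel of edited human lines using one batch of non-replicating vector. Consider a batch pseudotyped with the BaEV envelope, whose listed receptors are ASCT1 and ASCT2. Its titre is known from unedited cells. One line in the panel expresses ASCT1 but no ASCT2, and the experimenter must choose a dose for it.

Most people would use the standard dose and add a little extra. However, the titre chiefly measures entry through ASCT2. With human ASCT1 alone, a dose that labels most ordinary cells may label roughly one in a thousand, although the same receptor supports strong cell fusion. Use an envelope independent of ASCT2, such as VSV-G. Otherwise, test several doses on the exact line, with parental and receptor-free controls, and plan from the background-subtracted positive fraction. The size of the gap rests on limited evidence and varies between clones, so it needs measuring.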